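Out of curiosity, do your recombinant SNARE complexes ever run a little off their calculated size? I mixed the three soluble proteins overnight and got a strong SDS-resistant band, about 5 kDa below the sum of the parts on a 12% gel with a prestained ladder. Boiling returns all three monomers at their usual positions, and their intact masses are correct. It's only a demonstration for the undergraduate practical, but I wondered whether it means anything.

Yes, that's normal for SNARE complexes, and a 5 kDa difference doesn't suggest anything is wrong. A gel only reports mass reliably when a protein is unfolded and evenly coated with SDS. The four-helix bundle stays folded and binds less detergent, so it needn't run at the sum of its parts. Prestained ladders are also approximate, and can be a few kDa out depending on the buffer system.

You've already done the checks that matter. Boiling returns all three proteins, and their correct intact masses rule out truncated starting material, so I'd use it as it is.

For the practical, a few things help:

- Run each protein alone, then equal amounts of the mixture unboiled and boiled, so students can see the band appear and disappear.
- Leave the unboiled sample in SDS buffer at room temperature, and give the other five minutes at 95 to 100 °C.
- Label the band with its apparent size in the handout, and mention that fainter, higher bands may be complexes associating with each other.
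- Freeze single-use aliquots of this batch so that every group gets the same result.

The discrepancy would also make a good question for the students: why does the ladder predict the monomers' sizes better than that of the complex?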